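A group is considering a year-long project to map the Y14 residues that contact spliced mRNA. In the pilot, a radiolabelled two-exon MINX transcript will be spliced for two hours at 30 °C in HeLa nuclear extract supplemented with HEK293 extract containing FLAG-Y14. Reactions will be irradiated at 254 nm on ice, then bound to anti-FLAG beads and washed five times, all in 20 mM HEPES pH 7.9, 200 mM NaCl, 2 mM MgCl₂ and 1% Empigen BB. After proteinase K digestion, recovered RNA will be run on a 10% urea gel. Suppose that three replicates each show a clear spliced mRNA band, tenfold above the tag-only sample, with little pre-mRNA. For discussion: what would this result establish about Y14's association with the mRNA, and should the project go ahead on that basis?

A reproducible tenfold enrichment over the tag-only sample argues against RNA simply sticking to the beads or antibody. The scarcity of pre-mRNA also argues against indiscriminate binding, provided that appreciable pre-mRNA remained in the input. The result would thus support preferential association of FLAG-Y14 with spliced mRNA.

Mapping residues requires more, namely that Y14 itself touches the RNA. Irradiation at 254 nm followed by detergent washes seems to offer that evidence, since crosslinks form only at direct contacts. However, the tag-only beads lack both Y14 and everything bound to Y14, so the comparison cannot distinguish the protein from its partners. The inference holds only if the washes remove those partners.

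That cannot be assumed. Empigen BB is a zwitterionic detergent that leaves antibody binding intact, and at 200 mM NaCl with magnesium it may also spare a stable complex. Y14 belongs to the exon junction complex, a very stable assembly deposited by splicing. Within it, eIF4A3 clamps the RNA, while Y14 and Magoh hold that clamp shut. The surface of Y14's RNA recognition motif that would ordinarily bind RNA is occupied by Magoh. An intact complex would therefore give exactly the proposed result, including the preference for spliced mRNA, without any contact by Y14.

Nothing downstream resolves this. Proteinase K destroys the identity of any crosslinked protein, and the gel reports only which RNA was recovered. An unirradiated sample could show whether recovery needs UV at all, but even UV dependence could reflect a crosslink to eIF4A3 that remains bound to Y14.

The result would establish, with high confidence, that Y14 is in a complex with spliced mRNA, but would not establish direct contact, and indirect recovery is the likelier explanation. The project should not go ahead on this basis. It should be reconsidered only if a short experiment shows direct crosslinking: samples with and without UV should be digested with RNase, heated in SDS, diluted and immunoprecipitated, and must yield a UV-dependent radiolabelled protein at the size of FLAG-Y14.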